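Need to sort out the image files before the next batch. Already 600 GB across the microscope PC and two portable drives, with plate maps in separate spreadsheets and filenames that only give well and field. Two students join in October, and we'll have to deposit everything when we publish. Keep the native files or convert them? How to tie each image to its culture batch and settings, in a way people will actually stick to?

Keep the native files as read-only masters, since they hold the acquisition settings. Convert copies to OME-TIFF, or OME-Zarr for very large plates, only when analysis or deposition requires it.

1. Copy everything to backed-up institutional storage, allowing a few terabytes, and verify checksums before removing duplicates. Keep the portable drives as extra copies.
2. Give each plate a unique ID, such as P0042, written on its base. Save each session in a folder such as P0042_run01. Leave filenames alone, because renaming can break multi-file datasets.
3. Keep one shared workbook with sheets for culture batches, wells (plate ID, well, batch ID, strain, treatment) and imaging runs (folder, plate ID, date, operator, preset). Use dropdowns, and record by hand only the settings the microscope doesn't save.
4. Have a short script join files to the workbook by plate and well, flagging anything unmatched. Automate this and the transfer nightly.
5. Start with the next batch, then work back through only the older data you might publish.

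Borrow your column names from the REMBI guidelines, which the BioImage Archive uses, so deposition is mostly an export. If your institution already runs OMERO, use it for browsing and annotation.

Before October, write a one-page guide and have a colleague trace a random image to its culture. Aim for two minutes of logging per session, or people will skip it.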